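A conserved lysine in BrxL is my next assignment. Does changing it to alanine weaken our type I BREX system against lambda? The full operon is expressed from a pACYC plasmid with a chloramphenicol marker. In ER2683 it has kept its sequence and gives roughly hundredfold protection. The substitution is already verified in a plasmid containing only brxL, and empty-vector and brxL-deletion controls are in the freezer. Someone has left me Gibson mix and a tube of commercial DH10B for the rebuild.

I should transform the finished assembly directly into ER2683 and leave the DH10B frozen. A standard cloning strain can return only inactivated BREX operons, perhaps because working copies harm it. One unnoticed lesion could erase the whole hundredfold effect and make this lysine look essential. ER2683 already maintains the active system, so it is worth having fewer colonies.

I will amplify mutant brxL and two overlapping fragments spanning everything else, gel-purify them and assemble them, with a wild-type reaction in parallel. After selecting on 25 µg/mL chloramphenicol, I will sequence several plasmids end to end and bank correct clones in ER2683.

Next I will titre lambda on mutant, wild type, deletion and empty vector, using at least three independent cultures each. Dividing the empty-vector titre by each test titre gives fold protection.

If both builds come back broken in varied ways, I will question the host straight away. Mutant-only damage would suggest the substitution, and one recurring error would suggest a template or primer. Little is known about which hosts suit which systems, so I am relying on our own plasmid's record.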